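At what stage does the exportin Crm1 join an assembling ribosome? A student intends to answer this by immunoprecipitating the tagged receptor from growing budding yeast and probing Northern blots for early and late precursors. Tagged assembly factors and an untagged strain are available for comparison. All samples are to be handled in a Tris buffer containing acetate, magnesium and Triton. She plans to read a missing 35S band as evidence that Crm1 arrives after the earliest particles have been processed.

Start from what produces a band. An RNA must be associated with the bait, the bait must reach the beads, and the association must last through binding and washing. Roughly,

signal = amount associated × fraction of bait captured × fraction of association retained + background.

A blank lane speaks to the first term only if the next two are well above zero. A Western blot checks capture. Retention needs RNAs already known to travel with Crm1, namely 20S and 27S. It follows that bait without those RNAs says nothing about 35S.

An assembly factor cannot supply this check. The Tris/Triton mixture works for Pwp2, Tsr1 and Nop7, yet can leave Crm1 with no detectable pre-ribosomes. In phosphate/NP-40, Crm1-GFP recovers 35S, 27S, 20S and 25S without extra Ran. If that buffer protects Ran-GTP, it would favor cargo binding, whereas if a Tris buffer ingredient dislodges Crm1 directly, Ran need not be involved. Both cases lead to the same procedure.

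1. Make the whole phosphate formula: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative.
2. Hold the first term constant by splitting one extract per strain, tagged and untagged, between buffers. Lyse in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.
3. Combine 250 µl (15 A260 units) with 500 µl of either buffer containing 600 U/ml RNase inhibitor, at 0.2% final detergent.
4. Incubate with 25 µl of beads against the tag for two hours at 4°C, then give four washes in that buffer.
5. Blot one fifth for bait and the rest for RNA, comparing enrichment at similar capture.
6. Check selectivity with Pwp2, which in phosphate retrieves 35S and 23S but no 20S, 27S or 25S.

She should retain Tris if it recovers 20S and 27S, otherwise adopt phosphate if it enriches them, and only then interpret the 35S band.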